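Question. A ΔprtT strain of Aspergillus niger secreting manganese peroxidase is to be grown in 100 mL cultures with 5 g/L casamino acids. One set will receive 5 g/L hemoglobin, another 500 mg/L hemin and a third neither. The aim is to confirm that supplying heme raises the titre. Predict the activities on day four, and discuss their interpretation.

Model answer. The supplements share heme, but one also contains a large scaffold. Scaffolds can generate effects that are then assigned to the group they carry. Some fluorescent protease probes, for instance, label an unrelated serum protein even with their reactive group removed, so total fluorescence exaggerates protease activity.

Globin is the scaffold here. Hemoglobin may raise activity tenfold or more while hemin leaves it near baseline. Calling hemoglobin simply the better heme donor could invent a heme shortage, although poor hemin solubility or uptake remains possible.

In this system, heme-free soy protein or skim milk can achieve the same increase despite the prtT deletion. They may divert remaining proteases, but that is unproven. Serum albumin achieves much less, and as the only protein control would support the wrong reading.

Since published experience is mixed, prepare the hemin fresh and add sets with 5 g/L soy and 7.5 g/L skim milk. Compare blank-corrected gains on the same day. If either equals hemoglobin's, conclude that added heme is unnecessary.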